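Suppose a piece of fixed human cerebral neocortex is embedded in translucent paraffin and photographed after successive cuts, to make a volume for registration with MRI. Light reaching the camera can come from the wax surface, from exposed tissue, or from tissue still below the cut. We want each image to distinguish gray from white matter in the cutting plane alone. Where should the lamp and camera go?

Surface reflection is s-polarized at Brewster's angle, arctan(1.54) ≈ 57° from the normal for paraffin. This suggests placing lamp and camera there, on opposite sides, with a polarizer passing that reflection. Yet neocortex then shows weak contrast and strong vertical stripes, conceivably because the reflection drowns the tissue signal. Raising only the lamp a few degrees improves contrast and reverses gray and white matter brightness, though some stripes persist.

Now inspect tissue sloping under the wax. If buried tissue shows, lower the lamp. If none shows but contrast is weak, lift slightly. Once contrast is clear without show-through, lock it.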